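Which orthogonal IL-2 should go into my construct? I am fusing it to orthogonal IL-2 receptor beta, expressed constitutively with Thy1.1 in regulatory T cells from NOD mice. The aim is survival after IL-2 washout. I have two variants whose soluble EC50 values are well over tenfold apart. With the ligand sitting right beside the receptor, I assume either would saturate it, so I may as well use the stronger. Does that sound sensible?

Build both, and tentatively expect the weaker to win. The stronger fusion may look much like your starved control. High local concentration tells you that binding will happen, but says little about how long the receptor remains usable. Early internalization might explain the reversal, though this is untested and the evidence covers just one mouse system.

Try each variant with several CD25-derived and glycine-serine linkers, using roughly 15–26 residues if your modeled gap is about 41 Å. Linker preference depends on the ligand, so vary them together.

After washout, compare with fed and starved cells. Check phospho-STAT5 at 15–18 hours after transduction and on day three, including in Thy1.1-negative neighbors. Then pick by lasting benefit: divide percent Thy1.1-positive on day five of withdrawal by percent positive on day one, and back that up with Bcl-2 and dye dilution.

If a fusion is silent, check transgene RNA, Socs2, Cish and surface versus total protein before touching affinity. Make sure the winner retains normal gamma-chain cytokine responses, and keep it out of conventional T cells, where it could worsen autoimmunity.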